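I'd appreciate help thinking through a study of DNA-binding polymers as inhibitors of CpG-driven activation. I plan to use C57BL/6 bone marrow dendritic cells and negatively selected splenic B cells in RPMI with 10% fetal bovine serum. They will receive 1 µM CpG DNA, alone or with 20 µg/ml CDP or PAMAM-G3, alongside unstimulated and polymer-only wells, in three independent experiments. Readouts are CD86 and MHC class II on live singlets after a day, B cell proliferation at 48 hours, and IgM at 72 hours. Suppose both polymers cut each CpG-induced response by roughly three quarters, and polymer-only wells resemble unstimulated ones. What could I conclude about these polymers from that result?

These readouts tell me whether cells respond to CpG, so they would fall if the DNA were sequestered or if the cells became generally unresponsive. Could the polymers cause the latter? Cationic polymers can damage membranes and disturb endosomes, and quiet polymer-only wells can't exclude that, because resting cells have little activation to lose.

However, it would take severe impairment by two different polymers, in two cell types, to remove three quarters of every response. That seems unlikely at 20 µg/ml in serum for these relatively mild polymers. Live gating also means that dead cells can't simply explain the lower CD86 and MHC class II. Binding, meanwhile, is quantitatively plausible: a 20-base CpG supplies roughly 20 µM phosphate, against roughly 90 µM surface amines from PAMAM-G3.

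I would conclude that both polymers inhibit CpG-driven dendritic cell and B cell activation by about 75% at this dose, without detectably activating the cells themselves. DNA sequestration is the likeliest explanation, although these readouts don't demonstrate it. To claim selectivity as well, I would show that responses to a non-nucleic-acid stimulus, such as R848 or anti-CD40, survive polymer treatment.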